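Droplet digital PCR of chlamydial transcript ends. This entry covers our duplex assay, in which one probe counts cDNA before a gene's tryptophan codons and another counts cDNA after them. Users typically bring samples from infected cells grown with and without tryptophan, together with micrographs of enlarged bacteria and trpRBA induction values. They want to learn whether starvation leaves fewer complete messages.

1. Add cultures given 120 µM indolmycin in tryptophan-free medium, keeping fed and vehicle controls. Withdrawal alone can cause persistence and roughly hundredfold trpRBA induction without ytgCR polarity, so those markers cannot validate a negative.
2. Divide downstream by upstream copies and compare arms, because baseline ratios vary.
3. Require ytgD:ytgA to fall below fed values, because precise counting cannot rescue an inadequate treatment. Check ytgCR too, since the supporting evidence is narrow.
4. Label flat results from withdrawal alone "no polarity detected under medium-only limitation," because harsher starvation remains untested.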